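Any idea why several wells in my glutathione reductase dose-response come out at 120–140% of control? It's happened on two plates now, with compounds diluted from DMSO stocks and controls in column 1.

My best bet is that your controls are reading low. Column 1 is an edge column, prone to temperature differences and evaporation, and controls running 20–30% slow would put uninhibited wells just where you see them.

These are the causes I'd consider, in order:

1. Position or timing is biasing the controls. Suspect this if the lowest doses also sit above 100%. Spread controls across the plate, bring everything to assay temperature, and fill the perimeter with buffer. If column 1 starts first, it may also be running out of NADPH during the read, so fit only the early linear portion or use less enzyme.

2. The DMSO isn't matched. Controls containing the top-dose DMSO can be slower than wells where the solvent was diluted along with the compound. Make the series in neat DMSO and transfer equal volumes, keeping every well at the same level, ideally 1% or less.

3. Some compounds produce a signal of their own. This is likelier if the excess grows with dose. Quinones and nitroaromatics can consume NADPH by redox cycling, while fading colour or settling precipitate can mimic consumption at 340 nm. Subtract matched blanks and stay below the solubility limit.

Look at your existing raw traces for curvature, then run one diagnostic plate. Put identical vehicle controls in columns 1, 6 and 12, using your usual pipetting order. Low rates at both edges indicate an edge effect, while a steady trend across the plate suggests timing. In the spare wells, run 0–2% DMSO and the offending compounds, both without enzyme and without GSSG. A slope without enzyme means chemical or optical interference, whereas one that needs enzyme but not GSSG suggests redox cycling.

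If all that is clean, retest the compounds in a cuvette with 0.1 mg/mL BSA, since stabilising a dilute enzyme can look like activation. Rerun both plates with distributed controls before reporting IC50s, because low controls shift the apparent 50% point.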